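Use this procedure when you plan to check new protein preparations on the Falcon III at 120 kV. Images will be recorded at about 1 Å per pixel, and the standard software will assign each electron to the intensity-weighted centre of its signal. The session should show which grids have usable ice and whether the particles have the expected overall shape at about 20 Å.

1. Match the counting to the resolution you need. When a 300 kV detector runs at 120–200 kV, centroids lose fine detail for events of five or more pixels, so high-resolution work calls for spreading those counts evenly over their footprints. Here a 20 Å feature spans about twenty pixels, and misplacing some electrons by one or two cannot change what you see.

2. Leave centroid counting on for all events. Recounting would take time and raw-frame storage without altering your choice of grid.

3. Collect movies from several squares on each grid, because ice thickness and particle distribution vary from place to place.

4. Run the normal motion correction, defocus fitting and two-dimensional classification. Averaging reveals shapes that are hard to judge in single noisy particles. Add a coarse reconstruction when you need the shape in three dimensions.

5. Judge the preparation directly from these results, since electron placement will not make an intact particle look broken at this scale. Keep the grids with thin ice and well-separated particles of the right shape.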